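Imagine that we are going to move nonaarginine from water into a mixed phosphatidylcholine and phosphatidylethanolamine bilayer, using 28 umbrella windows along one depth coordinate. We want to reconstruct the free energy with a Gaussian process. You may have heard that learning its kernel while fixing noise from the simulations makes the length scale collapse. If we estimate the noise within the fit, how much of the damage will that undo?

Infer the noise together with the kernel, and you can expect to remove the collapse, cut the profile error to about a sixth, and halve the uncertainty. That holds for this peptide at a bilayer in one dimension, with the kernel, diagonal noise and score we are about to use.

Why does fixed noise fail? Most likely, sampling variances leave out model mismatch, so the kernel bends to follow residuals. Sampling errors that are underestimated or correlated might do it too. The repair works whichever is responsible.

First, build K, the joint covariance of values and derivatives, from k = w² exp[−(x−x′)²/(2ℓ²)].

Second comes the crucial move. Write C = K + blockdiag(σf²I, σd²I), with 10⁻⁸ added to the diagonal. The histogram noise σf and force noise σd are both unknown.

Third, put priors on the logarithms of all four parameters. Broad normals scaled to the spacing, energies and forces are worth trying first. Let them reach well above sampling error, because inferred noise comes out larger.

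Fourth, eliminate the window offsets through P = C⁻¹ − C⁻¹H(HᵀC⁻¹H)⁻¹HᵀC⁻¹. The matrix H assigns histogram values to windows and has zeros for forces.

Fifth, for observations y, add the log priors to the leave-one-out score, ½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ].

Sixth, run four dispersed No-U-Turn chains with 500 warmup steps and 1,000 draws. Insist on R̂ below 1.01, effective sample sizes above 200 and no persistent divergences.

Seventh, average the profiles. Their covariance is the average conditional covariance plus the covariance of the conditional means.

Finally, look for multiple modes in ℓ or values far below the window spacing, and confirm that deleting data increases uncertainty.

What remains? Sampling makes overconfident fits about half as frequent as optimizing does, yet the bars still tend to be too small. So sample all four parameters, use the averaged profile, and draw no conclusions from features that barely exceed the bars.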